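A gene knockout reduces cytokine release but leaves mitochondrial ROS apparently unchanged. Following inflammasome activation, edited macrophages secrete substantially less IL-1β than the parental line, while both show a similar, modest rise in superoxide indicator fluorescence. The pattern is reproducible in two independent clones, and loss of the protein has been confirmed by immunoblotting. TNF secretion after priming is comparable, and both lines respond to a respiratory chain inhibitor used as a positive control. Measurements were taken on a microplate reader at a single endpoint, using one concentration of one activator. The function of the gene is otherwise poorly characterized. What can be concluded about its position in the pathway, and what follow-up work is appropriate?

The gene is needed for full IL-1β release, but it cannot yet be placed relative to mitochondrial ROS. The parental cells may well undergo more pyroptosis, and ruptured cells stop contributing to the reading, so similar wells could hide higher ROS per parental cell. If ROS remains equal once lysis is matched, the gene most likely acts downstream of it or in a parallel pathway. These data also do not show that ROS drives IL-1β release in this system. Normal TNF argues against a general priming defect, although pro-IL-1β or the sensor could still be reduced. A modest signal at one endpoint could also hide a partial or earlier ROS difference.

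The most useful follow-up is to recheck ROS and find the first step that fails. Assuming NLRP3 is the sensor, a sensible order is as follows.

1. Remeasure ROS at about 10, 30 and 60 minutes and your original endpoint, with and without 5 mM glycine from an hour before activation through staining, washing and reading. Glycine limits rupture while leaving gasdermin D pores active. Confirm that it equalizes LDH release and cell counts with your activator, or else shorten or weaken the stimulus. Normalize to matching unstimulated wells. Higher parental signal emerging with glycine suggests that lysis hid a difference. Flow cytometry or imaging gives values per cell, but viability gating discards cells with open pores. Check membrane potential with TMRM in parallel, since it governs dye uptake.

2. Blot primed lysates for pro-IL-1β, NLRP3, ASC and caspase-1, and activated lysates and supernatants for cleaved caspase-1, gasdermin D and IL-1β. Measure LDH alongside. Low precursor levels suggest an expression defect, reduced caspase-1 cleavage an activation defect, and retained mature IL-1β a release defect.

3. If cleavage is reduced, count ASC specks, adding about 20 µM VX-765 to limit cell loss. Fewer specks place the gene at or before assembly, while normal numbers point to caspase-1 recruitment or activation.

4. Compare activators at several doses, centered on 5 to 10 µM nigericin or 2 to 5 mM ATP for 30 to 60 minutes. Include an independent inflammasome, such as NLRC4 triggered by cytosolic flagellin or needle protein. A shared defect implicates the common machinery.

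5. Restore expression with a guide-resistant cDNA and include control-edited clones, because clones can differ from the parental population regardless of the edit.

The blots and LDH assay can come from one experiment and will direct the rest. Activating in serum-free medium makes the supernatant blots much cleaner. Meanwhile, the defensible statement is that loss of the gene reduces IL-1β release, while its effect on mitochondrial superoxide per cell remains unresolved.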